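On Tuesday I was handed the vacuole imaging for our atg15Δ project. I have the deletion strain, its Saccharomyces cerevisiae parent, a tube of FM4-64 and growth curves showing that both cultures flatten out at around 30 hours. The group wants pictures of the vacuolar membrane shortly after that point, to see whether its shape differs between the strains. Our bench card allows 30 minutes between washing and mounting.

That interval is for growing cells. Mine will be entering stationary phase, when dye delivery slows, so I would be photographing endosomes and plasma membrane. I'll allow the parent roughly 3 hours. I can't assume that covers atg15Δ, which lags further and often hasn't finished by then. It gets its own trial at 3, 4 and 5 hours, where I'll count clear rims against surface or dotted staining, checking with brightfield. Longer waits are unproven, so I need to see one work. Then I'll count backwards from a shared imaging time for each strain.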